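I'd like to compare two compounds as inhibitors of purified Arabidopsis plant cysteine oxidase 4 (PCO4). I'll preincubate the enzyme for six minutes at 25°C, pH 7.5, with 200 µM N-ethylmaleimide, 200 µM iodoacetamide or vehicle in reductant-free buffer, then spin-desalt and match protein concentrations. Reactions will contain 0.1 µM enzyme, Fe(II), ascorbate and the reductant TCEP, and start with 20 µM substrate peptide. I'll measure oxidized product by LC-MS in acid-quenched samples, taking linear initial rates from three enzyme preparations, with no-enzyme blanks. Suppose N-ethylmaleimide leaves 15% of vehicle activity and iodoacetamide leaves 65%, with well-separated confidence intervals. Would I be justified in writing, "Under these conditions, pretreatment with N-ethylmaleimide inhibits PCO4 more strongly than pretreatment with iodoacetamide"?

The proposed sentence compares the activity remaining after two defined pretreatments. If N-ethylmaleimide pretreatment is more inhibitory, equal amounts of recovered enzyme should form product more slowly, as 15% against 65% would indicate. The task is to determine whether the procedure could create that gap without such a difference.

Carried-over reagent could alkylate the substrate's N-terminal cysteine and mimic enzyme inhibition. However, even a poor desalting step passing 5% would leave 10 µM reagent before dilution into the assay. An illustrative tenfold dilution would reduce this to 1 µM against 20 µM peptide, far too little to explain the gap through substrate loss. TCEP in the reaction would also tend to consume residual N-ethylmaleimide.

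Reductant could distort the comparison by quenching the compounds unequally, but it is absent during pretreatment. Its later addition would not be expected to undo either modification, since both reagents form thioethers that TCEP does not reduce.

Unequal recovery from the columns is addressed by matching protein concentrations. Activity lost through handling or air oxidation is accounted for by the vehicle, and iron is resupplied in every reaction. Nonenzymatic peptide oxidation is covered by the blanks, while LC-MS distinguishes oxidized product from alkylated peptide by mass. Linear initial rates exclude a misleading endpoint, and three preparations guard against a peculiar batch.

Finally, N-ethylmaleimide generally reacts with thiols faster than iodoacetamide at pH 7.5, so a longer incubation might narrow the gap. The compounds might also modify different residues, or obstruct the enzyme differently because of adduct size. These would be explanations for the stronger inhibition, and would not contradict it. The sentence is restricted to pretreatment under the stated conditions and claims no particular site, mechanism or general potency.

Given the supposed results, the statement is justified as written, and the experiment can go ahead as planned.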